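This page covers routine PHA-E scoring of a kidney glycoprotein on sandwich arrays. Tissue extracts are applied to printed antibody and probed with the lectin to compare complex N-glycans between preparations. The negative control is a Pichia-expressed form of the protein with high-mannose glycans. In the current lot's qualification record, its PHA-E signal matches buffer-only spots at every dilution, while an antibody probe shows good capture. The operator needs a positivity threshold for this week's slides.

Keep the Pichia control. A yeast glycoform is unsuitable when it binds the lectin despite lacking the textbook ligand. That can happen with ECL, GSL-1 and EEL, sometimes strongly enough to lift a cutoff above real positives. This assay uses PHA-E, and the captured control has already been measured as negative with it.

1. Run replicate control wells with the extracts, because the threshold needs an estimate of their scatter.
2. Match capture by antibody signal, so that differences in protein amount do not pass for differences in glycans.
3. Read samples where signal increases with input, as saturated spots compare poorly.
4. Add three standard deviations to the control mean and score extracts above that value as PHA-E-positive. This is valid because the control sits at background.
5. Keep the usual buffer-only spots, and repeat the qualification when the lot or lectin changes. Experience with yeast material is mixed between labs, so each pairing should be checked locally.

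This week's slides can be scored without further control preparation.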